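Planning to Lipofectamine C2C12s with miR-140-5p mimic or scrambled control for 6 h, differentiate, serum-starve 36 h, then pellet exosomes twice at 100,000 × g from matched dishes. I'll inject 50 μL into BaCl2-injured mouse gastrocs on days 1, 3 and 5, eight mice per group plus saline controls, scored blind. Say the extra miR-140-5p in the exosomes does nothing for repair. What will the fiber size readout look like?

A 100,000 × g spin can bring down leftover Lipofectamine complexes along with exosomes, and cationic lipid can irritate muscle. But yours comes off after 6 hours, the medium is changed again for differentiation and starvation, and the second spin washes the pellet. Little should remain, and the scrambled prep gets the same exposure, so it shouldn't separate those two groups.

With the extra miR-140-5p inert, and the matched dishes giving comparable vesicle preps, expect the mimic and scrambled groups to overlap. They should have similar mean cross-sectional areas and similar size distributions of centrally nucleated fibers, with only ordinary scatter among the eight mice in each.

Both may sit above saline, because myotube exosomes carry plenty of other cargo that could help repair. If that cargo does little at your dose, all three groups will look alike, with small regenerating fibers early on that enlarge over the following weeks. Any shared gain over saline belongs to the exosome prep, while mimic versus scrambled, your test of the miRNA, comes out flat.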